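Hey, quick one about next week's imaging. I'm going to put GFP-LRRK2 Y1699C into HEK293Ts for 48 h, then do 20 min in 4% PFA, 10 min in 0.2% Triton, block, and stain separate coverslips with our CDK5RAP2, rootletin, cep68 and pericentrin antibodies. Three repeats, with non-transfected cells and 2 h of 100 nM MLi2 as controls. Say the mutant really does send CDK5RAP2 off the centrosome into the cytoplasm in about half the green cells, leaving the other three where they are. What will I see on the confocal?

PFA will fix the proteins roughly where they were, and because the Triton comes afterwards, you should retain most of the cytoplasmic pool. CDK5RAP2 normally looks bright because it is concentrated in a tiny volume. Spread through the cytoplasm it becomes much dimmer per pixel, so losing the centrosomal spot will be more obvious than gaining signal elsewhere.

I did wonder about relying on one antibody, since a masked epitope can also make a spot disappear. But in your scenario the protein really has left, so all the antibody has to do is recognise it normally. For cross-reactivity to hide that, it would have to bind something else at the centrosome strongly enough to keep the spot bright, and nothing you've described suggests that. Your non-transfected and MLi2-treated cells also go through identical fixation and staining, so a generally poor stain would show up there too. I wouldn't change the plan over it. Just take z-stacks at matched settings so that an out-of-plane centrosome isn't scored as missing.

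On the CDK5RAP2 coverslips, then, you'll see about half the green cells with a faint or absent centrosomal spot and dispersed cytoplasmic staining, which may be a weak haze or scattered puncta. The other green cells and nearly all their non-green neighbours will keep one or two crisp spots beside the nucleus. On the other coverslips, pericentrin will remain in bright foci, cep68 at the centrosome and its linker, and rootletin in short centrosome-associated fibres, in green and non-green cells alike. Some duplicated centrosomes may sit further apart with the mutant, but they'll still carry those markers. If the displacement is kinase-dependent, as I'd expect for Y1699C, MLi2 should bring the CDK5RAP2 spots back in most affected cells.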